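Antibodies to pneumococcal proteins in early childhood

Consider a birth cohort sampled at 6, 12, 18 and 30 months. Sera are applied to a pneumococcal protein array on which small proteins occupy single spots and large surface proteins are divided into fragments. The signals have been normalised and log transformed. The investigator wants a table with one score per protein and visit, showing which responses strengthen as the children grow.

A table built from each protein's brightest fragment could label a growing response as unchanged. An immunodominant region may reach a plateau, or the assay's ceiling, by the first visit. It then ranks first at every age, so a check for switching between fragments finds nothing. If it stays on top while three others each gain two log units, the maximum gains nothing and the mean gains 1.5.

For each child and protein, calculate Pearson correlations across visits for all fragment pairs, then average over pairs and children. Flag strongly bound proteins that correlate no better than those near background. Plot their fragments against age and inspect raw intensities for saturation.

Where a high, flat fragment accompanies changing ones, score every visit as (x₁ + … + xₖ)/k, the mean of all k log signals. Retain the bright fragment, which may carry the strongest real response. Single spots keep their values. If the mean still looks flat, also report the dominant region and the remainder separately. Evidence for this pattern is limited, so establish it protein by protein.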